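Dear colleague,

A bright cluster of recycling membranes normally sits beside a fibroblast's nucleus. Express a fluorescent probe for the lipid PI3P and the cluster scatters, because the probe ties up lipid needed to supply it. The cells still release their cargo at the usual speed, so they seem fine. An observing tool has become a treatment. Keep that in mind as we turn to your plan.

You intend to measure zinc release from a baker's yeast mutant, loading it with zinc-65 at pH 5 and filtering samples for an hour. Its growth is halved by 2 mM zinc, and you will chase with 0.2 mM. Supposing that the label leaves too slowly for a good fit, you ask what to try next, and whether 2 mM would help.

Your chase, like that probe, acts on the machinery under observation, and a smooth release curve would be no more reassuring than normal cargo traffic. The mechanism differs, since you would be supplying a surplus where the probe creates a shortage. At 2 mM, incoming zinc might inhibit the yeast or dilute its internal label, and you could wrongly decide that it barely exports zinc.

A chase is a dose of metal. In a zinc-sensitive bacterium, a tenfold increase to the half-inhibitory concentration can lower tracer efflux by about 40%. For yeast, which also stores zinc in its vacuole, that is only grounds for suspicion. Sample for longer first. Then compare 0.06, 0.2 and 0.6 mM before going higher, measuring total cellular zinc by ICP-MS before and after each chase. If release slows as zinc content climbs steeply, step back down.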